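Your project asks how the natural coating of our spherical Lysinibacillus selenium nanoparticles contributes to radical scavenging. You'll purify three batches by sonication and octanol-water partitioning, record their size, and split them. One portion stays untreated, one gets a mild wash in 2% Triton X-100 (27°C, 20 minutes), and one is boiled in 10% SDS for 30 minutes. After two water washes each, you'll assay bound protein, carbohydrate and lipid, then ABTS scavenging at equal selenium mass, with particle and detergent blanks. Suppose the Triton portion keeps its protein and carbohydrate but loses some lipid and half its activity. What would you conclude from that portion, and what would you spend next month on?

The tempting reading is that lipid supplies half the scavenging, since it was the only measured component to fall. Several alternatives can be set aside. Particle loss during washing is corrected by assaying equal selenium mass, and the blanks cover particle absorbance and any direct reaction of detergent with ABTS. Twenty minutes in a nonionic detergent at 27°C is unlikely to denature much protein or crystallize the selenium, although boiling in SDS could do both, so that portion offers little corroboration.

Equal selenium mass, however, means equal accessible surface only if the particles remain equally dispersed, and size was recorded before the split. The coating is what keeps these particles apart. Removing lipid, then washing away the detergent and pelleting twice, could leave clumps that retain all their protein and carbohydrate while hiding much of it, along with the selenium surface, from ABTS. For compact spheres, doubling the diameter halves the area per unit mass. Loose aggregates lose less area, but can also settle and react more slowly. The untreated portion undergoes the same water washes with its stabilizing coat intact, so it does not control for this, and all three batches would reproduce the effect.

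Although labs disagree on whether detergents change the size of these particles, aggregation is a likely enough consequence of the treatment to rival the chemical explanation, and none of the planned measurements separates them. A month spent identifying antioxidant lipids could be spent on molecules whose only role is to keep the particles suspended.

The supported conclusion is that the Triton wash removes some lipid and lowers activity per unit selenium, with a substantial risk that the loss reflects dispersion. Next month should go to repeating the treatment with size measured after the final wash, by light scattering in the assay medium, and testing whether redispersing any aggregates restores activity without restoring lipid. Lipid chemistry becomes worth pursuing if the deficit persists at the original particle size.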